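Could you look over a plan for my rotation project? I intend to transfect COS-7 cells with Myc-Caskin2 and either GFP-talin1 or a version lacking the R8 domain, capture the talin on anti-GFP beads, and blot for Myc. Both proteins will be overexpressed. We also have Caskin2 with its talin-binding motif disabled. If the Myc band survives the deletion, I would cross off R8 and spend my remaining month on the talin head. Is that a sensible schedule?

In COS-7 overexpression pulldowns, talin1 lacking R8 recovers more Caskin2 than wild-type does, although R8 binds Caskin2 directly. Why is unsettled, but your schedule would discard a real site.

Run GFP alone, wild-type and the deletion against both normal and motif-disabled Caskin2. Confirm similar Myc inputs, then divide each Myc signal by captured GFP bait. If binding persists and needs the motif, look for additional sites using talin fragments. If the motif mutant binds too, suspect stickiness or another interface. Either way, spend your first week testing R8 by itself.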